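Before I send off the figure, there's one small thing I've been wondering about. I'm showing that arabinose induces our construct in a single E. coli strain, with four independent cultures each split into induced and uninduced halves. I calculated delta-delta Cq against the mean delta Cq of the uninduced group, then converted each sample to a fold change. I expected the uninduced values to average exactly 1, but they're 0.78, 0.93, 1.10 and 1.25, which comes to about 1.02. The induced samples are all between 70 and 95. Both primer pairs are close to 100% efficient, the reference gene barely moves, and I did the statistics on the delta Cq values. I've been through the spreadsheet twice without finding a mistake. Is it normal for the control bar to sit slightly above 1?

Yes, that's normal, and your spreadsheet is fine. Subtracting the mean control delta Cq makes the control delta-delta Cq values average zero, so their fold changes have a geometric mean of 1, as yours do. The arithmetic mean comes out slightly higher whenever the values vary. For example, 0.5 and 2 are symmetric in cycles but average 1.25.

You did the statistics on the right scale, so you can send the figure as it is. If you'd like the control at exactly 1, plot geometric means for both groups and say so in the legend. Individual points on a log axis will also keep the controls visible beside a roughly 80-fold induction.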